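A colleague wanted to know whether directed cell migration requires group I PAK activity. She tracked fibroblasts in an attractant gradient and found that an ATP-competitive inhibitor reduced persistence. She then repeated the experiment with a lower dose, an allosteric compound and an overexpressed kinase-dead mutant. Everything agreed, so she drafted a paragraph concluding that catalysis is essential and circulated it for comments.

Matching results like these can arise because every treatment leaves catalytically silent PAK in the cell. In fibroblasts, that protein apparently builds up as a scaffold and stimulates PI3K, generating actin waves that may override external cues. Lower doses can do this too, so none of her controls excludes it.

The missing experiment is PI3K co-inhibition, which can restore gradient-induced persistence. She should pretreat for an hour with vehicle, PAK inhibitor, 10 µM LY294002 or both, then track each group with and without attractant gradients. The readout is the gradient's increase in net displacement divided by path length, over matched times. It must survive LY294002 alone for the test to count.

Because other labs report mixed outcomes, including reduced phospho-AKT in certain cancer lines, she should first examine phospho-AKT, cortactin rings and spreading in her own cultures. She should later confirm that co-treatment removes any excess while PAK remains blocked.

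Rescue would overturn "essential", and partial rescue would implicate PI3K in part. A remaining defect relative to LY294002 alone would strengthen her claim without proving it.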